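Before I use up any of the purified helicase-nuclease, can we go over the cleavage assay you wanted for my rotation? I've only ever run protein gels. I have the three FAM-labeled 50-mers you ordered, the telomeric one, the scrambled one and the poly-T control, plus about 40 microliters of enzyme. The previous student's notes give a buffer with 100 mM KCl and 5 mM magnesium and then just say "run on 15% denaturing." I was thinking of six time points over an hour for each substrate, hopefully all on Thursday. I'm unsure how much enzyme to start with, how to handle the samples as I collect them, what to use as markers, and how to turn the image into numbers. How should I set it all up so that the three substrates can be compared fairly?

Start with a small titration before Thursday. Try 50 nM DNA with 5, 50 and 200 nM enzyme in 10 µL for 20 minutes at 37 °C, choosing the level that cleaves about a third of the best substrate. Check whether the enzyme needs ATP, typically 1 to 2 mM, since the notes omit it.

Heat and slowly cool all three substrates in the KCl buffer without magnesium. Run 40 µL reactions from one master mix, staggering the starts. At 0 (before enzyme), 2, 5, 15, 30 and 60 minutes, transfer 5 µL into 20 µL of 95% formamide with 20 mM EDTA. Include hour-long no-enzyme controls, and skip xylene cyanol and bromophenol blue in favor of Orange G.

The telomeric strand can form a quadruplex in potassium that survives urea and runs fast, mimicking a product. EDTA leaves the potassium free, so it may refold as samples cool. Pre-run the gel to about 50 °C and flush the wells first, then heat samples at 95 °C for five minutes and load immediately. If the telomeric no-enzyme lane shows extra bands, desalt the samples for all three substrates and repeat. Use short FAM-labeled oligos as markers, since ordinary ladders won't show.

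Scan without saturation, subtract background, and divide product by total signal in each lane, which corrects for loading and largely for brightness differences. Compare initial slopes over three independent runs, keeping the enzyme in single-use aliquots.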